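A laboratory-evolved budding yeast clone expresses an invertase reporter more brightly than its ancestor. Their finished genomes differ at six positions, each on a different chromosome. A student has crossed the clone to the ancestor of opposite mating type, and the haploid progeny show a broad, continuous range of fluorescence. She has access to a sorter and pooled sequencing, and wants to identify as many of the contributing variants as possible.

Most people would sort these progeny and sequence the two tails, and here that is correct.

To see why, consider a variant with effect a. Another, with effect b, comes from the same parent with probability 1 − R and from the other parent with probability R, the recombinant fraction. The first variant's apparent effect is therefore a + b(1 − R) − bR, or a + b(1 − 2R).

When close neighbors act in opposite directions, R is small and they nearly cancel. That is when unselected intercrossing before sorting can help, although results vary among labs and any gain needs checking by replication.

These six variants occupy separate chromosomes. Every pair already has R = 0.5, so the expression reduces to a. Further meioses would uncover nothing.

She should collect haploids of one mating type, sort about 100,000 from each 5% tail of size-corrected fluorescence, and sequence them alongside controls taken before and after a fluorescence-blind sort. She can then compare allele counts at the six sites and confirm differences exceeding control noise in an independent cross.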